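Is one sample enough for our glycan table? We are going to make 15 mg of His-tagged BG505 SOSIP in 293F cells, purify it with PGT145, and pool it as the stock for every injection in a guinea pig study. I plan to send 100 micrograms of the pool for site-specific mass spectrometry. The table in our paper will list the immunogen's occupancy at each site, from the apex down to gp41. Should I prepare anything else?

The standard practice is to analyze the antibody eluate alone, and its weakness appears when people read the result as a description of what their cells secrete. For this trimer, PGT145 purification yields occupancy over 20% higher at a handful of sites than nickel capture followed by size exclusion. These include N190 and N197, and also N611 and N618 at the opposite end from the epitope. My best guess is that the antibody enriches the more completely glycosylated trimers. Anyone describing total secreted trimer should measure both preparations.

That weakness does not touch your table. The pool you are sampling supplies every injection, so it is exactly the population you want to describe. Whatever the column does to its composition applies equally to your sample and to the doses.

Here is how I would proceed.

1. Finish all purification and buffer exchange, mix the pool, and only then withdraw the 100 micrograms.
2. Ask the facility for complementary protease digests to cover as many sites as possible, with replicates to estimate measurement error.
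3. Have them quantify the occupied and vacant forms of each site. Releasing glycans with PNGase F in oxygen-18 water is a common way to mark the occupied ones.
4. Calculate occupancy as 100 × occupied / (occupied + vacant).
5. List the sites separately, because an overall mean can conceal a poorly filled one. Mark sites without adequate coverage as undetermined.
6. Put the lot number, producer cells and PGT145 purification in the caption, so readers know what material the figures describe.

A parallel nickel preparation might give different numbers, but those would belong to material your guinea pigs never get. Send the one sample and build the table from it.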